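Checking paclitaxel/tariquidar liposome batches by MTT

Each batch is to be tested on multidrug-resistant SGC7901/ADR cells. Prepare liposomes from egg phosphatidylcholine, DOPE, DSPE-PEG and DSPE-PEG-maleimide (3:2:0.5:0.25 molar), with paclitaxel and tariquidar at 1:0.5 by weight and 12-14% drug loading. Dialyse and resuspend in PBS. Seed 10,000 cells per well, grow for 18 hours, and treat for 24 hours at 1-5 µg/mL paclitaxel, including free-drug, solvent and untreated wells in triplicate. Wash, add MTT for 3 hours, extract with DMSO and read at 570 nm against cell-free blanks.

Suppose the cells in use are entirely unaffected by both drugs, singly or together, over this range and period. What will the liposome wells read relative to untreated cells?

With both drugs inactive, I am left asking what the carrier does, since there are no empty-liposome wells. The top dose contains 5 µg/mL paclitaxel and 2.5 µg/mL tariquidar. At 12-14% loading, that means roughly 30-55 µg/mL lipid, depending on how loading is defined, or about 30-55 µM. Phosphatidylcholine, DOPE and PEG lipids are generally tolerated at several times this level for 24 hours, and there is no cationic lipid to damage membranes. Carrier toxicity therefore looks unlikely.

The maleimide is reactive, but at about 4 mol% it amounts to only around 2 µM. It is tethered to PEG, and some will hydrolyse or react with thiols in the medium, so I would not expect it to harm the cells.

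Could lipid distort the readout? Liposomes can scatter light or alter formazan handling, but the wash removes most of this small dose before MTT is added, and DMSO dissolves the formazan wherever it has accumulated.

I expect the liposome wells to read about 100% of untreated cells, within ordinary scatter of roughly 10%, with no meaningful dose trend across 1-5 µg/mL.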